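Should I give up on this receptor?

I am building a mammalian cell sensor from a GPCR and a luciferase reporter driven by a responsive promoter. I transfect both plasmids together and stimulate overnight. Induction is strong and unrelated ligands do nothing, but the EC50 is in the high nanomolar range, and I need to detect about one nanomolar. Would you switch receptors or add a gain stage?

I would do neither yet. Transient co-transfection can make a sensor look over a hundred times less sensitive than it can be, probably because cells receive very different plasmid loads. Adjusting DNA amounts does not remove that spread.

Integrate at least the receptor with a selectable Sleeping Beauty transposon and select for about ten days. Then measure EC50 in the uncloned pool, from 1 pM to 10 µM, beside your current format with the same reporter. The gain is not established for every receptor, so let those curves decide. Amplify only if stable cells miss your target.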